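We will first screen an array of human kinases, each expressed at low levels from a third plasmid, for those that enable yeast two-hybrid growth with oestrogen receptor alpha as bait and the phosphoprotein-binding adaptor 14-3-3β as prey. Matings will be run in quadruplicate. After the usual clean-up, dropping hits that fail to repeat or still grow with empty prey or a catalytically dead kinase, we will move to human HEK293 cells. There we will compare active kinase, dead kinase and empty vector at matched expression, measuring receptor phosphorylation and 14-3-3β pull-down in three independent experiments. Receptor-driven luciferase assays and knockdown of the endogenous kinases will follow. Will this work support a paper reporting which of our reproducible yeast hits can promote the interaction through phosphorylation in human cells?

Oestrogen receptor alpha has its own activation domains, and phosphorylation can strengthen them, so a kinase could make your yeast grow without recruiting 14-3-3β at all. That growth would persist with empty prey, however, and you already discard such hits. Dropping hits that grow with a dead kinase needs a separate justification. Such growth suggests that the kinase protein helps without catalysis, perhaps by touching both partners, which is plausible when the prey is an adaptor. Does it also show that catalysis contributes nothing?

Imagine that physical contact gives enough binding for full growth, and that phosphorylating the receptor strengthens the binding further. Active and dead plates would look alike, yet a quantitative pull-down could separate them. That kinase would belong in your paper, and you would have thrown it away before making the measurement. The plates cannot tell you whether such cases are rare or common among your hits.

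As it stands, then, the study could confirm some kinases but could not say which of your reproducible hits act through phosphorylation. Send every repeatable, prey-dependent hit through your HEK293 comparison, using the yeast dead-mutant result only to set priorities. Count those whose active form increases phosphorylation and binding over both controls. With that change, I am fairly confident the evidence will match your claim.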